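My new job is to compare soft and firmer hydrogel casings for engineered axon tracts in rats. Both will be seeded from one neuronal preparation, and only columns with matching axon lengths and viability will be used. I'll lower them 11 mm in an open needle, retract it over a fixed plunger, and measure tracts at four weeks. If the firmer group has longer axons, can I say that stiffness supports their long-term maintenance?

Unequal starting quality is the obvious objection, and matching the columns beforehand deals with it.

But they are matched in the dish, and afterwards each rides in a tube whose front is open to the material it penetrates. That material can work its way inside and turn the tube into a small press. How far an object gives in a press depends on its stiffness, which is the very thing I'm varying.

Rat brain can get into a 420 µm bore and compact a graft against the plunger. I don't know how these two gels will respond, but I suspect that the softer would suffer more. I could end up crediting four weeks of biology with a difference made in minutes, and discarding a good material.

So both groups need the bore shut during descent. I'll make close-fitting polyurethane sheaths, each with a heat seal trimmed to 0.5 mm and three lengthwise cuts through it, and test their opening in gel. The order will be to load, fit the sterile sheath, descend, clamp the needle, rip the seal by lifting the sheath, and finally retract over the unmoving plunger.

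For each casing I'll also collect a few brains immediately and clear 2 mm slabs. An undamaged shell won't satisfy me. I need distinct cell body zones and full-length axons in both groups on arrival before attributing a later difference to maintenance.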